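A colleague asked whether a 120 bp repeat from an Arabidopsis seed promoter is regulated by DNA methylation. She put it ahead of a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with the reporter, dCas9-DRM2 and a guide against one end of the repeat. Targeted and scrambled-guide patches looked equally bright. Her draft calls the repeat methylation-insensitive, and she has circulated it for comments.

The conclusion assumes that the repeat stayed unmethylated until DRM2 reached it. The leaf may have methylated it first, which can erase the response altogether. The essential missing experiment is targeted demethylation, and she should proceed as follows.

1. Keep the reporter design and add dCas9 fused to the human TET1 catalytic domain.
2. Test a central guide and guides at both ends separately. Editing appears to be local, so her single guide may have missed the relevant cytosines.
3. Combine each guide, and a scrambled one, with active TET1, dead TET1 and dCas9 alone. A similar change with either inactive construct suggests a binding artifact.
4. Include the minimal promoter by itself and a known methylation-independent element, which should both be unaffected. Retain DRM2 and add its dead version, in case the repeat escapes host methylation.
5. Compare patches within leaves and compute R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test whether log R differs from zero across plants. Methylation supports activity if R is below one and represses it if R is above one. These readings reverse for DRM2.
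6. Bisulfite sequence the reporter from scrambled and targeted patches. A high baseline favors the TET1 test, and a low one favors DRM2. Unchanged light is inconclusive unless methylation moved.
7. If the leaf seems saturated, add methylation in Saccharomyces cerevisiae, which has none. Integrate the repeat upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative would not settle the plant question.

The case for host methylation is narrow and indirect, and no typical effect size is known. Weak DRM2 activity could also explain her images, and the sequencing will help distinguish these possibilities. For now, the draft should call the result inconclusive.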